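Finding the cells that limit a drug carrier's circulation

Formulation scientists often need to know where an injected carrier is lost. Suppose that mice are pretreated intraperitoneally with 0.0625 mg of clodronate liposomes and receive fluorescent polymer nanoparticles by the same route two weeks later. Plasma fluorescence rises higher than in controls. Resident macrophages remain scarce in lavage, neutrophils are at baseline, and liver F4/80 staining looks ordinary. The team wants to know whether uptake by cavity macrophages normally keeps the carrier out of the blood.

The plasma result cannot yet be assigned to the cavity, because the pretreatment also reaches a major organ of particle clearance. Liposomes leave by the lymphatics, enter the blood and are captured in the liver. Even this small dose removes the majority of Kupffer cells within 24 hours, whatever the cavity neutrophil count. Monocytes then supply successors that express F4/80 and acquire CLEC4F. An ordinary-looking liver may therefore hold a largely new population, whose handling of the carrier is unknown.

The following procedure separates the explanations.

1. Retain the dose to limit inflammation. Prepare it by bringing 12.5 µl of a 5 mg/ml suspension to 250 µl in PBS. Whether any smaller amount spares the liver is unsettled.
2. Examine cavity washings, liver and omentum in treated and control animals one day after pretreatment, on the day of nanoparticle dosing and at the final bleed. The first time point is the most revealing, since it precedes refilling.
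3. Define Kupffer cells by high F4/80 and intermediate CD11b. Requiring TIM4 would discard the successors, which initially lack it. Give both the total and the TIM4-positive share. A recovered total with a diminished share signifies replacement.
4. Compare omental TIM4 separately in CD102-positive and CD102-negative macrophages, as the former normally include most TIM4-bearing cells.
5. In extended studies, establish ancestry with fate mapping or shielded bone marrow chimeras. TIM4 increasingly understates turnover as recruits mature.
6. Test the cavity's contribution directly. Eight days after pretreatment, give some depleted mice 100,000–200,000 purified cavity macrophages from congenic donors, then ask whether plasma fluorescence moves back towards control values. Trace the graft, which can also colonise the omentum.

In the absence of such a test, report that macrophage depletion across several tissues increased carrier exposure. These expectations rest on limited evidence in C57BL/6 mice, and partial omental loss is only inferred, so use the early samples to establish the extent for your strain and supplier.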